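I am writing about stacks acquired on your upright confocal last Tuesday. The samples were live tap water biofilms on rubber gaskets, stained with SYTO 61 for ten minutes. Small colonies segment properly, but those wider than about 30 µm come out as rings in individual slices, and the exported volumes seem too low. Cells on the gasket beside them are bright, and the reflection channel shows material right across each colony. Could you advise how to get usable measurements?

The rings most likely reflect incomplete stain penetration. Outer cells bind SYTO 61 as it diffuses inward, and ten minutes can leave larger colonies unlabelled in the middle. The reflection signal argues against truly hollow centres, so your volumes are probably underestimates. The shortfall increases with colony size, so real growth can look like a plateau.

For the next session, try about 5 µM for 30 to 60 minutes in the dark, with enough solution to submerge the gasket generously. First, follow one large colony in the stain, imaging every ten minutes at low laser power. If the ring fills inward, you have confirmed the cause. Use the time at which volume levels off for all samples, and try 10 to 20 µM if filling stalls. Recheck the largest colonies in side views each session.

If the centres stay dark, inspect an XZ view. Fluorescence and reflection fading together with depth suggest attenuation, which a water dipping objective and depth compensation can reduce. Otherwise, the cores may be mostly matrix or mineral. Fixing, permeabilising and restaining a spare sample, or cryosectioning it, will show whether they contain cells.

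Tuesday's stacks remain useful for colony counts, outlined footprints and small colony volumes. For larger colonies, fill the holes slice by slice and check the outlines against reflection, as 3D filling can fail where cores open onto the gasket. Report that as colony envelope volume, which may include real voids, separately from stained biovolume, which is a lower bound. Before interpreting a trend, compare both with cell counts or ATP per area from a sonicated and scraped piece of each gasket.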